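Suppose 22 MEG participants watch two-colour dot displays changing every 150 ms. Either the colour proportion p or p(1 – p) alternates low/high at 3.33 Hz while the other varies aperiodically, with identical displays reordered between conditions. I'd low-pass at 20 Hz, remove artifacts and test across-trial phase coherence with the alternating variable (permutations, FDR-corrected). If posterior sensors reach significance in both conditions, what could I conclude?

The signal begins as a low/high alternation repeating every 300 ms. Responses common to every display fall at 6.67 Hz and its harmonics, so reaching 3.33 Hz requires a difference between alternate displays. The other variable, being aperiodic, spreads its contribution across frequencies, and identical displays rule out differences in the overall stimulus set. The 20 Hz filter then passes the tagged response essentially intact.

Background activity at 3.33 Hz also reaches the sensors and might seem able to mimic tracking. However, it would need a consistent phase relative to the stimulus across trials. Spontaneous rhythms lack this, so they largely cancel, and their residual coherence is represented in a permutation null that breaks that alignment. Their mere presence is unlikely to produce corrected significance.

The final statistic retains timing consistency but discards what generated the response. Any visual feature that follows the alternating variable, such as local colour mixing for p(1 − p), travels with it.

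Significance in both conditions would therefore support the conclusion that activity at posterior sensors tracks both p and p(1 − p), or display features tied to them. Tracking the latter requires more than a linear response to p, although it does not establish an explicit uncertainty code or separate neural populations.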